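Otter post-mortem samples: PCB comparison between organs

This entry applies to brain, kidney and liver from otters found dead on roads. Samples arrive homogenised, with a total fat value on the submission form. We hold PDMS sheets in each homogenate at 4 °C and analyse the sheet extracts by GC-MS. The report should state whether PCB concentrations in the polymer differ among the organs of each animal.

1. Record each solvent-cleaned, dry sheet's mass, m, on a microbalance, because gains may be fractions of a milligram.
2. Use enough tissue to keep PCB depletion below 5%. Move sheets (125–350 µm) eight to ten times daily for seven to nine days, so that they meet undepleted tissue.
3. Wipe, briefly water-rinse, dry and reweigh every sheet before extraction. Its fractional gain, f, approximates absorbed lipid, which carries additional PCBs.
4. Never estimate f from the submission form or another organ. Uptake can differ twofold or more regardless of fat content, with brain giving about half the gain of leaner kidney. That guide comes from sparse marine mammal evidence, so otters need their own measurements.
5. Report C = A / [m(1 + Kf)], with A the blank-corrected amount and K the congener's lipid/PDMS partition coefficient (roughly 23 if unknown). Otherwise, a 0.3% gain adds about 7%, and a 0.6% gain adds twice that.
6. Run blanks and replicates to reveal weighing noise, and two thicknesses to confirm equilibrium.
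7. Show each otter's uncorrected values too, since narrow differences may depend on the correction.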